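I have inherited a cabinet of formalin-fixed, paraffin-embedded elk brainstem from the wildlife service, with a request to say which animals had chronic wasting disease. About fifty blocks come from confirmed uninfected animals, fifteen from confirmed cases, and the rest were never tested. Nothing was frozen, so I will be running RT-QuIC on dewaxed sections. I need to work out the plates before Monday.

I'm tempted to load heavily, but at 10⁻² to 10⁻³ tissue, dewaxed brain risks false signal more than inhibition. Some laboratories see negatives react there and others don't, so I need my own elk titration.

Cutting comes first: every block gets one new blade for trimming its face and another for sampling. I'll recut suspect blocks that way, since random reactions may disappear on repeating while microtome carry-over can return.

Then I'll call everything at the single dilution best separating my cases from all fifty negatives, trying 10⁻⁴ first (10% homogenate diluted 1:1,000). Early infections may need more tissue.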